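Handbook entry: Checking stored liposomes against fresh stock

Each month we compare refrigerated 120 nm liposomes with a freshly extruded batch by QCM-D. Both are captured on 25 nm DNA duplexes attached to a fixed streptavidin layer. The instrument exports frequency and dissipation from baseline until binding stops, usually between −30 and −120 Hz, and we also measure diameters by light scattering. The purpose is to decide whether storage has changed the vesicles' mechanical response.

Compare batches by the prefactor a in ΔD = a|Δf|^0.85. Tethered vesicles disturb the flow around one another even at very low coverage, so ΔD rises roughly as coverage^0.85 while |Δf| rises proportionally. The ratio ΔD/|Δf| therefore loses about 10% whenever binding doubles. It has no measurable low-coverage plateau, so its extrapolated intercept is almost equally biased.

1. Use one buffer, tether, overtone and frequency normalization, because each affects a. Work near 35 MHz, where the scaling is best supported.
2. Set both signals to zero just before the vesicles bind, since leftover offsets bend a power law.
3. Keep data from where both signals clearly exceed noise and drift until binding levels off. Bin by |Δf| so that the many late points do not outweigh the rest.
4. Fit the slope of log ΔD against log |Δf| for every run. A straight line with slope near 0.85 confirms that the model applies.
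5. Fix one exponent β for all batches, because prefactors with different exponents cannot be compared. Use 0.85 unless the runs support another shared value. If they share none, compare ΔD at equal |Δf| instead.
6. Average ln ΔD − β ln |Δf| across the bins and exponentiate. This gives a, which removes the dependence on amount bound.
7. Confirm that ΔD/|Δf|^β is flat against |Δf|, and recalculate a over the interval that all runs cover. Agreement shows that the window is not creating a difference.
8. Record a, β, units and range, since a is an empirical index. Expect roughly 0.1–0.3 with ΔD in units of 10⁻⁶ and Δf in Hz.
9. Check the diameters before calling an increase softening, because larger vesicles also raise a.

For particles adsorbed directly on the sensor, use linear extrapolation of the low-coverage ratio instead, as they do not follow this scaling.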